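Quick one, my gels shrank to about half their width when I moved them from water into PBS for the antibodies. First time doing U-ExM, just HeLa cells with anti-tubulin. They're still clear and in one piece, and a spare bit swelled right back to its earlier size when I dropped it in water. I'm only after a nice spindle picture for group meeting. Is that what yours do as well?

Yes, shrinking to about half the width in PBS is normal for U-ExM gels. Salt screens the charges that push the polymer apart, so the gel contracts, and it expands again in water, just as your spare piece did.

Carry on with the antibodies, then give the gel two or three 30 minute changes of deionised water after the final washes, until it stops growing. For the picture, blot off excess water and mount a piece cell side down on poly-lysine coated glass so it doesn't drift. Adding Hoechst or DAPI with the secondary makes it much easier to spot metaphase plates at low magnification and find a good spindle.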